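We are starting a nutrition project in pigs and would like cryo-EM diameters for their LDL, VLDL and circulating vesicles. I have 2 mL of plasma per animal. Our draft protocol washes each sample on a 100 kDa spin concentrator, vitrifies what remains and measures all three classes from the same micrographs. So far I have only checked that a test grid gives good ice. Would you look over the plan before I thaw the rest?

Split each sample and prepare it according to the particle you want to measure. A spin concentrator retains immunoglobulins, fibrinogen and part of the albumin. Their images pile up through the ice, so even a washed sample can show VLDL while concealing much of its LDL. Your draft would probably give sizes biased upward.

1. Run one portion through a 35 nm size exclusion column for clear VLDL and vesicles. This depletes LDL and HDL along with the free protein.
2. Reserve another portion for LDL, and pilot density ultracentrifugation or use NMR.
3. Collect trial images as aligned direct-detector movies at 0.55 nm per pixel, −5 µm defocus and about 32 electrons/Å². Distinguish vesicles from filled lipoproteins by their bilayers.
4. If you also screen concentrator samples, accept thin vitreous ice with recognisable VLDL. Expect few vesicles and only tentative LDL identifications.

The evidence for this masking is qualitative and comes from pooled healthy plasma on one setup. Check it in your pigs by imaging equal amounts of purified LDL in buffer and spiked into retentate.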